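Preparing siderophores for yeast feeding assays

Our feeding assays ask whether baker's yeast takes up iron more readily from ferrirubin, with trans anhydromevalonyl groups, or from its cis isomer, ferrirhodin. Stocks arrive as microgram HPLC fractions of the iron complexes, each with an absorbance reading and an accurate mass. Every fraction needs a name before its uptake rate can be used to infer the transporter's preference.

These isomers fragment similarly while they hold iron, but differently once it is gone. Naming stocks from spectra of the complexes could therefore reverse the apparent preference.

1. Heat an aqueous aliquot with excess 8-hydroxyquinoline for 30 minutes at 60 °C. This matters most, because it frees the ligand.
2. Extract five times with chloroform to remove the reagent and captured iron, then desalt the aqueous layer on C18.
3. Confirm a 52.91 Da decrease by positive electrospray. Select m/z 958.47, because the rule applies to the protonated ligand.
4. Fragment near 35% normalized collision energy in the ion trap, then vary it to check that the pattern holds.
5. Label the stock trans if it strongly loses internal hydroxyornithine (130.074 Da), keeping all three acyl groups. Label it cis if sequential acyl losses (112.052 Da each) dominate.
6. Check m/z 828 at a resolving power near 100,000, because cis weakly loses acyl plus water (130.063 Da).

Few compounds underpin this rule, so compare intermediate patterns with standards before interpreting uptake.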